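Bioprinted Scenedesmus microalgae moved straight from strontium crosslinking into an RPMI-based co-culture medium fail to grow and lose all detectable photosynthetic yield within four days. A five-minute soak in the algae's own TRIS-phosphate (TP) medium prevents this. The problem is easy to miss because constructs look normal just after printing. Screening ingredients can also mislead: in practical experience, most of the medium's components seem compatible with the algae.

**What should I do?**

Crosslink for ten minutes in 70 mM SrCl₂, then remove the bath. Immediately submerge the constructs in TP for five minutes, then replace it with co-culture medium. Do not shorten this to a rinse, because 30 seconds preserves only about a fifth of normal photosynthetic yield.

Make the TP with 0.75 g/L sodium nitrate instead of ammonium chloride. In practical experience, ammonium chloride harms the mammalian cells, whereas beta cells and islets tolerate this soak.

**Will soaked algae perform normally straight away?**

Cultured alone, they stay viable for at least a week, but photosynthetic yield can take four to seven days to reach normal. They still restore oxygen after darkness, although more slowly. A low early yield therefore need not mean failure.

**Why does the soak work?**

The cause is unknown. Use TP, since a plain buffer is not an established substitute.

**How far does this hold?**

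The failure and rescue are established for one Scenedesmus strain in strontium-crosslinked alginate-methylcellulose, under red light in a supplemented 3:1 blend of RPMI and TP. Do not assume that direct transfer is safe with other algae, inks, crosslinkers or media. In practical experience, direct contact with islets or beta cells also harms the algae, so minimize it.

**What if my setup differs?**

Split one crosslinked, algae-only batch three ways, with at least three constructs each: direct transfer, five minutes in algal medium first, and algal medium throughout as the control. Compare greening and, if possible, photosynthetic yield on days four and seven. If soaked constructs outperform unsoaked ones, adopt the soak. If both grow equally well, skip it. If only the control grows, test your medium. If the control fails, troubleshoot the culture and repeat. This check detects the problem without identifying its cause.

**When is direct transfer right?**

Algal constructs staying in TP need no separate soak, and neither do islets or beta cells cultured without algae. When strontium-crosslinked Scenedesmus is going into the RPMI blend, soak it in TP for five minutes first.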